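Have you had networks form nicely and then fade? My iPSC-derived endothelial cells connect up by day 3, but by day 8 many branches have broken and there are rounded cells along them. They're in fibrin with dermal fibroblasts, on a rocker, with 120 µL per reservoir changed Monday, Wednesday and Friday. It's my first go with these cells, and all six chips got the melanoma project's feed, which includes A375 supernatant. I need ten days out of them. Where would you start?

I would start with the feed. Forming and then regressing is common with iPSC-derived endothelial cells, and small reservoirs left for two or three days may not sustain them, especially when part of the medium is already spent. The melanoma mix may also lack supplements they need. Since all six chips got it, you can't yet tell whether the A375 supernatant itself is harmful.

Next time, change the medium daily, including weekends. Give three chips the supplier's recommended medium with VEGF at 30 to 50 ng/mL, and three the same with your usual share of supernatant, matching the final supplements. If you can, keep another three on the recommended medium and the old schedule.

If only the supernatant chips fade, cut it to 10 to 20% or add it for just the last two or three days. If only the old schedule fails, daily feeding is your fix.

If everything fades, look at the gel. Thinning or clearing around vessels calls for aprotinin at about 100 KIU/mL from seeding. Intact gel points more towards the cells or their support, so try an earlier passage with lung fibroblasts or pericytes, alongside a HUVEC control. Photograph the same fields daily, since branches often thin before they break.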